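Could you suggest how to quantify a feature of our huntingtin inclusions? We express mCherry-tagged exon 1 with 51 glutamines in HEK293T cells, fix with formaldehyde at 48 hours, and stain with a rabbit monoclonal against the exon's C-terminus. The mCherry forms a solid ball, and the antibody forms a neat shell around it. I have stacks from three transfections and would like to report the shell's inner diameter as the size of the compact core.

That diameter may change with the antibody, so test it before calling it a compact core. The mCherry shows that protein is inside, but says nothing about whether antibodies can get there.

Stain fresh coverslips with your rabbit antibody plus a mouse antibody against the pure proline repeats, which can label interiors that C-terminal antibodies leave dark. Use secondaries spectrally separate from mCherry, and include untransfected cells. Skip retrieval, as it could change the contrast you are investigating. Test a few mouse clones separately, because even those sharing an epitope can behave differently.

Next, draw intensity profiles across the middle of each inclusion seen with either antibody, and classify it as ringed, filled or unlabeled for each.

If mouse signal occupies the rabbit shell, a general barrier to IgG is unlikely. You can then report your diameter as the region where the C-terminal epitope is poorly available. If every clone gives a shell, you still cannot distinguish poor penetration from masking or epitope loss. Neither outcome measures compactness.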